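How long must you wait before calling something inactive?

Leaves of Nicotiana benthamiana can be given genes for making the bioplastic PHB. Fluorescent reporters peak three to five days after delivery, but polymer builds up much later. Harvesting on the reporters' schedule makes functional gene sets seem useless.

Cancer lines treated with an inhibitor of the enzyme MTAP can appear resistant at six days, when a known sensitive line responds, yet be highly sensitive at twelve. They possibly compensate at first by making extra enzyme.

In both, the quick example sets the clock, and lateness is mistaken for inability.

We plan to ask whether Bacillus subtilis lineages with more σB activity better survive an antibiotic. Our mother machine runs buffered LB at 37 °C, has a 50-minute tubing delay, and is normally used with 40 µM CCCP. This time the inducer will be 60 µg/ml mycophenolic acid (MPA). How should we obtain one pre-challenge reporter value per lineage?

An unfamiliar stimulus is entering a familiar routine. If the old timing comes along with it, a slower response will be underestimated.

| Part | Leaves | Cancer lines | Bacteria |
|---|---|---|---|
| Sets expectations | Reporter | Fast line | CCCP |
| Lags behind | Polymer | Slow line | MPA |
| False verdict | Inactive genes | Resistance | No priming |

The comparison tells you to check the timing, but the numbers have to be learned. CCCP produces half-maximal fluorescence in about 20 minutes, and the response passes. MPA requires about 190 minutes, and the response lasts.

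First image MPA alone every 10 minutes for at least 10 hours. Find where (mean signal − baseline)/(maximum − baseline) stays above 0.9. If that includes the seventh hour, switch pumps at −50 and +370 minutes, so that MPA arrives at 0 and antibiotic at +420. Average each lineage's plateau frames from +360 to +410 and subtract its pre-stress baseline.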